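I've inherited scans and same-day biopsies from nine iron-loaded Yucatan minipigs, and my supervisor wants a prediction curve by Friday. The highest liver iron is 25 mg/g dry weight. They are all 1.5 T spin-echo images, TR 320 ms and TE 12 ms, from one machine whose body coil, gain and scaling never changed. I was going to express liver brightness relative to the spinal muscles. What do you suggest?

Leave the muscles out of your first curve. With nothing changing on the machine, they offer little correction and bring scatter of their own, particularly at your short TR and modest iron levels. Expect a muscle reference to help only around TR 1200 ms, and then slightly.

Regress ln(biopsy iron) on mean liver brightness, S, and predict with exp(a + b × S), where a is the intercept and b the slope. The evidence is slim, so compare both versions on held-out pigs. Your curve applies only while those settings stay fixed.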